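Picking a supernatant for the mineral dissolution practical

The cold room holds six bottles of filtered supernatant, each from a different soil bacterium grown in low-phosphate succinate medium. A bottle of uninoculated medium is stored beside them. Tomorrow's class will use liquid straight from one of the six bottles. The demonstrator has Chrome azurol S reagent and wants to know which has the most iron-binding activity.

1. Assay the bottles as they are. Parallel glucose and succinate cultures matter when ranking strains, because one substrate can conceal a good producer. Here the class needs existing liquid, so what the bacteria could make elsewhere is irrelevant.
2. Mix each sample and the uninoculated blank with reagent, diluting equally if needed to stay in the linear range.
3. Read at 630 nm once stable and calculate (blank − sample)/blank, which measures iron removal from the dye.
4. Choose the highest bottle. Close values are ties, because the assay is semiquantitative.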